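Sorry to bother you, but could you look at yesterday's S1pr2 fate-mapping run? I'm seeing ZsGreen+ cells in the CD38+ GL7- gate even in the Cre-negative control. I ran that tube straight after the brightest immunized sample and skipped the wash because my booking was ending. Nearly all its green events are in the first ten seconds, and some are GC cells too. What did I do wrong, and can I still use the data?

This is almost certainly carryover from the bright sample, and your data are very likely usable. Skipping the wash left cells in the sample line, which explains both the early burst and the green GC cells. A leaky reporter would give green events throughout the acquisition.

To rescue the run:

- Plot ZsGreen against Time for the control and exclude the initial burst with a small margin, probably the first 15 to 20 seconds.
- Apply the same cutoff to every tube and check that enough events remain. Carryover is harder to see in Cre-positive samples, but can still inflate a rare memory population.
- Compare memory frequencies before and after trimming, especially in tubes that followed bright samples. Record the exclusion, and correct any counts that depend on acquired volume.

If the trimmed control is essentially clean, use it to set your gate and carry on. If green events persist at a steady rate, run a fresh aliquot after cleaning, if you have one. Should that also be positive, consider contamination during staining and recheck the mouse's genotype.

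Next time, run the Cre-negative control first, flush with water or buffer for 30 to 60 seconds after bright samples, and let each tube run for about ten seconds before recording. With the controls already done, a rushed finish matters much less.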